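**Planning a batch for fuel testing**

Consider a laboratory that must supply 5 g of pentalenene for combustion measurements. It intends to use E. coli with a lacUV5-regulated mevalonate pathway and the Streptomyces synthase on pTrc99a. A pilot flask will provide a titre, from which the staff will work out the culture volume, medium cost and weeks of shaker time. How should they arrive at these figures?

A budget drawn straight from that pilot would call for about three times the culture volume needed. On a lacUV5 pathway, pentalenene synthase in pTrc99a forfeits some two-thirds of the titre obtainable with a T7 package, and the shortfall carries into every later figure. The expression system must therefore be settled first.

Prepare two pilot strains in DH1(DE3), each with the medium-copy p15A lacUV5 pathway. One carries the synthase in pBbE7a and the other retains pTrc99a. Raise them at 37°C in EZ rich medium with glucose at 10 g/L. Add IPTG to 0.5 mM when the OD600 is about 0.6, and incubate under 20% decane at 30°C for 72 hours.

Then calculate from the better measured titre:

Culture volume (L) = required mass (mg) ÷ [titre (mg/L) × fraction recovered in purification].

Medium cost and shaker time follow from this volume. A different medium or a fermenter needs its own pilot, as the advantage may not transfer. If T7 wins as expected, order materials on its titre and run the batch under the pilot conditions.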